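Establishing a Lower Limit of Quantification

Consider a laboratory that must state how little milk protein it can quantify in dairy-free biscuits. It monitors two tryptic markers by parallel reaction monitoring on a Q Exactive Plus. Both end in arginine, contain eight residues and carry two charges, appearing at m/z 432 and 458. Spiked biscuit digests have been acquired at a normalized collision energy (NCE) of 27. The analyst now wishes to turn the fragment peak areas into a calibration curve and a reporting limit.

Both markers are short, doubly charged, arginine-terminated ions below m/z 460, and on this instrument such ions usually fragment most usefully at a direct collision energy (CE) of 10-12. By the conversion CE ≈ NCE × (m/z ÷ 500) × 0.9, they received about 21-22. The excess probably breaks down the very fragments being measured, so a limit calculated now may be needlessly high.

The energy should therefore be settled before calibration. Inject standards at CE 10, the lowest available value, and rise in steps of 2 until the response clearly drops. Graph roughly ten leading fragments and their total. A continuous decline is a valid outcome and is reported as a maximum at the instrument limit, since the true optimum may be lower.

In biscuit digest, select an interference-free quantifier and take the energy from its own curve, preserving enough qualifier signal for ion ratios. Because the expected range has limited support and exceptions occur, compare the choice with NCE 27 in triplicate. Only then reacquire the calibrators and determine the lowest level with acceptable precision and accuracy.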